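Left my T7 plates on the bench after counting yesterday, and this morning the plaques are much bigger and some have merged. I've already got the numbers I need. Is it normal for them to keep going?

Yes, that's completely normal for T7. Most phages' plaques stop growing once the lawn reaches stationary phase, but T7 can keep multiplying on an ageing lawn, so its plaques carry on expanding, even at room temperature. Left long enough, they can clear much of the plate.

Yesterday's counts stand, and there's no need to repeat anything. Don't recount today, because merged plaques would make the titre look too low.

Next time, count after about three to five hours at 37 °C, or incubate at room temperature if you need to leave them overnight. If you want to keep plates for a photograph or for picking, seal them and put them in the fridge while the plaques are still well separated.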